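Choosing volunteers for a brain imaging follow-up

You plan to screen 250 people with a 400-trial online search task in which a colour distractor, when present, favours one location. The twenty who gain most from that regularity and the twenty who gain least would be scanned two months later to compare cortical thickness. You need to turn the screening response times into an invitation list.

Problem: Sorting by suppression (rare-location minus frequent-location response time) largely sorts noise. The group effect is robust, but removing outliers cuts split-half reliability by around two thirds. It also leaves almost no two-month stability where the favoured location usually changes. High scorers tend to show high capture (rare-location minus distractor-absent time) on the same trials too.

What to do: Before booking scans, estimate both scores' reliability from 5,000 random splits, corrected by 2r/(1+r). Repeat without outliers identified by minimum covariance determinant on odd-trial and even-trial scores, and report both results. The expected correlation with thickness is at most √(suppression reliability × thickness reliability). Use that limit in your power calculation, and retain the distractor-absent trials.

Decision: If the limit leaves the comparison underpowered, postpone invitations and improve the screening. Extra trials are an unproven but sensible first attempt, followed by a fresh reliability estimate. If reliability is adequate, score suppression and capture from separate halves of the rare-location trials, send the invitations, and report the association with thickness both before and after adjusting for capture.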